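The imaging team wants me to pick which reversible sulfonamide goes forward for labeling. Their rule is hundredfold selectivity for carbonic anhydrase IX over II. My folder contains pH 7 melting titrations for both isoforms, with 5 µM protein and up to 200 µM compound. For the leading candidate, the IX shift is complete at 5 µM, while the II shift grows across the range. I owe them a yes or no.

A quick ratio of whole-curve fits could reject a good candidate. The IX curve goes flat at one equivalent although equilibrium demands a continued rise, perhaps because dissociation lags behind heating. Inferred Kd is proportional to free ligand at a given Tm, so fitting those doses could shrink the apparent selectivity some ten- to twentyfold. The II curve can be fitted normally and has no matching error to cancel this one.

For IX, I need a reliable active concentration and extra points from 2.5 to 10 µM. With unfolding parameters and binding enthalpy held constant, I will constrain the depletion model to the unliganded Tm and the first saturated dose, merely displaying the rest.

Before answering, I want a pH 5 titration, analyzed with its own unfolding parameters, because binding is weaker there and this fix is only lightly tested. The intrinsic constants, Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], should fall within about twofold, taking pKs for the sulfonamide and pKz for zinc-bound water. If so, I will judge Kd(II)/Kd(IX) using the observed pH 7 values at one temperature. Otherwise, my recommendation stays provisional.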